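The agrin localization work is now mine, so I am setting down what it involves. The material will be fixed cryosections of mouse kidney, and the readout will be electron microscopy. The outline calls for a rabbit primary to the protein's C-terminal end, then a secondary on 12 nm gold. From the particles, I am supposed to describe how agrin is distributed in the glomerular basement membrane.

A quick run would have me calling agrin scarce when it is plainly there by fluorescence. This combination labels mouse glomerular basement membrane only very thinly, and seeing the two agrin layers takes an intermediate antibody. I will block with IgG-free albumin, avoiding goat serum, and follow the primary with unconjugated goat anti-rabbit IgG. Two to three hours at our fluorescent secondary's concentration is just a first setting to titrate from. Then comes 12 nm anti-goat gold at 1:15 for two hours, with washes between reagents and a no-primary control. I will order both reagents today.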